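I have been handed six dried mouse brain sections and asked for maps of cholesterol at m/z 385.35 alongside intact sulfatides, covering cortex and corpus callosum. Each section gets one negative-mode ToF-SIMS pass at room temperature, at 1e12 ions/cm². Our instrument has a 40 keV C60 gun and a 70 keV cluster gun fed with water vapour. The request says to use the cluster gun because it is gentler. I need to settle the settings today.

Is there any reason to overrule the request? Choosing by gentleness goes wrong when it leads to Ar/CO2 clusters for positive-mode cholesterol in dried brain. They fragment less than C60, yet give fewer m/z 369 counts in a single pass and can leave grey matter almost empty.

Our clusters are water, though, which enhances ionisation as well as desorbing softly. For deprotonated cholesterol and intact lipids, water is the beam I would want anyway. C60 would give me a weak cortex in this polarity. The request is right, and I will use the cluster gun.

That leaves cluster size, which is beam energy divided by the product of target energy per mass and constituent mass. Taking 0.35 eV/u for negative ions, I get 70,000 / (0.35 × 18), or about 11,000 molecules.

I will run all six at that size and the planned dose. As always, I will look over the first image to see that cholesterol appears throughout the tissue before queuing the rest.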